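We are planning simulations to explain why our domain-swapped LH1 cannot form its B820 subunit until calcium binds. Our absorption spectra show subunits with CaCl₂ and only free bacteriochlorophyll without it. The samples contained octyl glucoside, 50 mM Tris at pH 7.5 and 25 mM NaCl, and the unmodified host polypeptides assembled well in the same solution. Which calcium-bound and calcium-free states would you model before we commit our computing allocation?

The usual approach is to simulate both states and search for a defect that prevents calcium-free assembly, but that assumes your spectra establish such a defect. Tris is mostly charged at pH 7.5 and contributes about 0.04 M ionic strength, so with NaCl you are near 0.065 M. That may push a weak but viable subunit below detection. The sturdier host polypeptides would not reveal this.

Settle the premise at the bench first. Prepare 100 mL of buffer from 435 mg Tris base and 221 mg Tris hydrochloride, adding no salt or acid. This gives roughly pH 8.5 and an ionic strength of 0.015 M. Reconstitute your matched pair, split it, add 5 mM CaCl₂ to half, and measure B820 relative to free pigment. Then restore NaCl in steps. This separates salt from the pH change and checks a threshold for which evidence is still sparse.

If subunits form without calcium, model how calcium shifts an existing assembly equilibrium. If none appear, treat an absolute requirement as a hypothesis, and state the conditions under which you detected nothing.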